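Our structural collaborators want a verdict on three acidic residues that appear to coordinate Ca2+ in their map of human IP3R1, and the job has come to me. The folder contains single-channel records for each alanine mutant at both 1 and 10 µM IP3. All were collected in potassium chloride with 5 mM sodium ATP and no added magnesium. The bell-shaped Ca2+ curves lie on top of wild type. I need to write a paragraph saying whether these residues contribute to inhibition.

Every record shares the same 5 mM Mg-free ATP. The two IP3 doses look like independent reassurance, but both were tested with ATP far above its roughly 150 µM EC50. Such saturation can erase a real inhibition defect at either dose, so my paragraph has to wait.

I need wild type and the three mutants at 100 µM Na-ATP, still without magnesium, starting with 1 µM IP3. I'll prepare chelator-buffered solutions at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+ and measure each, since changing ATP changes Ca2+ binding. Inhibition should now set in later, so most of my effort belongs above 10 µM, wherever wild type drops. Fresh 5 mM recordings will run alongside.

I'll fit the two sides of each bell separately. An unchanged ascent with an elevated descent would implicate that residue, and I would confirm it at 10 µM IP3. I can't assume this pocket behaves like the single site known to show masking. If the curves still coincide at low ATP, though, I'll have much better grounds for a negative verdict.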